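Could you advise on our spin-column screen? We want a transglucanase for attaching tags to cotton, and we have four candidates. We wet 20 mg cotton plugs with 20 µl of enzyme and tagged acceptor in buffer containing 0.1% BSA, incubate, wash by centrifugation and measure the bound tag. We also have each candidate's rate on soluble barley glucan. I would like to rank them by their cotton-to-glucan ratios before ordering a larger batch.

Hold off ranking, because 0.1% BSA can hide much of the activity on cotton, probably by letting enzyme adsorb. Roughly 3% can boost it without much affecting soluble glucan, although that is untested for your candidates.

Assay each on both donors across 0–10% BSA, and rank where cotton activity first levels off near its peak.

Alongside, store enzyme-loaded, acceptor-free plugs overnight in a humid box at every dose. Add buffer, wait six hours and spin. Using glucan, calculate recovery as eluate activity divided by activity from an identically treated empty column. Better recovery with more BSA supports adsorption.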